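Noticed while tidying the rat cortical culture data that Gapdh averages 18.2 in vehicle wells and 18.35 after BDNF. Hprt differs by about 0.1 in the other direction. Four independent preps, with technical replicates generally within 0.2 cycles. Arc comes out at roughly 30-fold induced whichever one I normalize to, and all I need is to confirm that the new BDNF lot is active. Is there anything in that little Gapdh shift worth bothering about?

No, there's nothing there to bother about, and your new BDNF lot is active. A shift of 0.15 cycles is about 11%, which is within your technical scatter and ordinary variation in RNA input. Arc's 30-fold induction is nearly five cycles, and it holds across four preps with either reference.

Normalize to the mean of the Gapdh and Hprt Cts, record the lot number, dose and treatment time alongside the result, and start using it. If you can spare a few single-use aliquots, keep them at −80 °C as a benchmark for the next lot.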